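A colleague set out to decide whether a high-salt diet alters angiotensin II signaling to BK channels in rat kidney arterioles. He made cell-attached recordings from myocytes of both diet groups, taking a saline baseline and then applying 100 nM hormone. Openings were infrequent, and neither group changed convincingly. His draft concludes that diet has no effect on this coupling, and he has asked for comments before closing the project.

That conclusion would mistake two insensitive measurements for two equal responses. Angiotensin mobilizes calcium, which favors BK opening and can offset simultaneous inhibition. Against a nearly silent baseline, strong coupling and absent coupling can give much the same trace.

He should repeat the comparison with cytosolic calcium already held high by ionomycin. The channels will then be active enough for a decrease to show, and the hormone should be unable to lift calcium further. Stripping calcium away is a poor substitute, because it quiets the channels and could plausibly stop the calcium-dependent phospholipase A2 involved in the inhibition.

The bath should contain, in mM, 140 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 5 HEPES and 10 glucose, and the pipette 145 KCl, 1.8 CaCl2, 1.1 MgCl2 and 5 HEPES, each adjusted to pH 7.4. Working at room temperature with the pipette at 0 mV, he should record resting activity, introduce 1 µM ionomycin, and wait for a steady level. Only then should angiotensin join the ionomycin. Each period will probably need three to five minutes, or longer if neighboring stretches disagree.

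For each period, he obtains NPo by multiplying the time at each level by the number of channels open, summing, and dividing by total time. Each cell yields an inhibition of 1 − NPo(hormone with ionomycin)/NPo(ionomycin). He can average these within animals and compare diets.

Both groups need imaging to verify that angiotensin no longer raises calcium, particularly as the approach has had little validation. They also need vehicle additions during ionomycin to quantify rundown, and amplitude checks because membrane potential is free to move. Pretreatment with 1 µM losartan should largely prevent the decrease, judged against its own losartan-plus-ionomycin level. His existing records serve as the hormone-only comparison.

Any difference would describe inhibitory capacity under imposed calcium. Its size in the living kidney would remain open.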